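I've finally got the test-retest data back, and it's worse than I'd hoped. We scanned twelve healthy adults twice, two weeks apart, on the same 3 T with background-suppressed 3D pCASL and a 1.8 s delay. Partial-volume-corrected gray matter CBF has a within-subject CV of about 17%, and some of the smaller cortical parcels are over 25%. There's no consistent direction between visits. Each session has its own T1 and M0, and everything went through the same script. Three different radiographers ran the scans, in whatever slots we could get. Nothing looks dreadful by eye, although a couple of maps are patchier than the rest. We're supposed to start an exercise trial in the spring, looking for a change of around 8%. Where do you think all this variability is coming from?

My first suspect is inconsistent labeling between sessions, given three operators and those patchy maps, followed by time of day and caffeine, then noise added by the correction. I'd expect nearer 10% for global gray matter.

Recalculate the CV without correction first. A large drop implicates segmentation or registration, so use one T1 per person. Next, divide parcels by the global mean. Much better agreement points to physiology, overall labeling efficiency or M0 scaling, while shifts in one arterial territory suggest labeling plane placement.

Set the plane perpendicular to the arteries using a quick angiogram, standardize time, caffeine and prior exercise, and retest before spring, with global CBF as primary. For 80% power comparing 8% changes, you'd need roughly 140 per arm now, versus 50 at a 10% CV.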